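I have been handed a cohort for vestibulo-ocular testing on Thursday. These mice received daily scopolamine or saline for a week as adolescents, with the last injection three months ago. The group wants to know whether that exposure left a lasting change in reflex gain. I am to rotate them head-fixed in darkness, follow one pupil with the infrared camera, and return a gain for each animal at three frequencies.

I would normally use pilocarpine to keep the pupil trackable, and its weakness is that it needs unblocked muscarinic receptors. With scopolamine on board, it reportedly falls short, and I would add brimonidine/timolol in all groups to weaken the dilator too. But these injections ended three months ago. The drug has long since cleared, and nothing will be blocking the iris sphincter on Thursday. Extra drops would only bring a risk of sedation. I will give every mouse pilocarpine alone, calibrate as usual, and divide eye amplitude by table amplitude.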